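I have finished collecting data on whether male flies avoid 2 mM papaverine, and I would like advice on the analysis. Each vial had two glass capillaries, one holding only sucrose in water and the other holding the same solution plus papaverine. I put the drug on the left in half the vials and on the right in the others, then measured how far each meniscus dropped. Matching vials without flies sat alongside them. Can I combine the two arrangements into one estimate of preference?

Yes, you can combine them in the ordinary way. Papaverine needs a special layout when feeding is judged by gut color, because it can reduce the visibility of indigo carmine over time. Meals of blue papaverine food then go unnoticed, so in those assays the drug is always paired with red sulforhodamine B. Your solutions contain no dye, and you read intake from the liquid level, so that source of error is absent.

Convert each meniscus drop to a volume using the capillary's calibration. Subtract the mean loss of the matching solution in your empty vials to account for evaporation. Then calculate, for each vial, (papaverine volume − plain volume)/(papaverine volume + plain volume). A value below zero indicates avoidance.

Average these values across all the vials. Because you used equal numbers of left and right placements, a simple side preference balances out. Treat the vial as the replicate, give the mean with a confidence interval, and report total intake per fly so that readers can see how much drinking lies behind the index.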